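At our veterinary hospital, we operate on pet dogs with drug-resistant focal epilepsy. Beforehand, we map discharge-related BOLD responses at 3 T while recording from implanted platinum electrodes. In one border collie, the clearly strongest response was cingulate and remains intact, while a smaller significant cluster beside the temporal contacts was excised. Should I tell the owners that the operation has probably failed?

The excised cluster lay beside metal contacts, where signal loss can make the real focus look minor. You may therefore have removed the right tissue, so tell the owners that the scan cannot predict the result either way.

For each dog, overlay all significant clusters on the cavity. Reserve a poor prognosis for cases where none was removed, and keep partial matches like this one in an indeterminate group, since merging them adds false alarms. This reasoning rests on sparse human evidence that varies between centres, so check it against your dogs' seizure diaries after a year.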